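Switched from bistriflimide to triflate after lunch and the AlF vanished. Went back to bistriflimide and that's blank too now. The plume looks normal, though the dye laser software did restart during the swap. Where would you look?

I'd look at the dye laser wavelength first. The restart may have lost the calibration offset or left the grating or doubling crystal in the wrong position, even if the display looks right. Losing the bistriflimide signal too points to the apparatus. Leave the bistriflimide in and measure the UV pulse energy at the chamber, then work through these:

1. If the UV energy is normal, you're probably off the line. Home the drives, reload this morning's calibration and scan a few tenths of a nanometer either side of the AlF band near 227.5 nm. Check the fundamental on a wavemeter if you have one. Confusing air and vacuum wavelengths shifts you about 0.07 nm in the UV, which is plenty to lose the peak.
2. If the UV is weak or absent, check the shutter and fundamental output, then reload the crystal's tuning curve and peak its angle. Confirm that the beam still passes through your irises.
3. If the wavelength and energy are right, check timing and detection. Use a photodiode and scope to compare the ablation-to-probe delay and detection gate with this morning's values, since trigger settings may have reset. Look for probe scatter on the photomultiplier trace. If the usual scatter is missing, its high voltage may still be off from the swap, or a cover may be closed.
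4. If all that passes, check that the wheel is turning, properly wetted and back in position, with the plume's path clear and the pressure at its usual value. A leak after reloading can attenuate the aluminum and AlF while the plume still glows.

If it's still blank, put a piece of PTFE at the liquid position and scan again. AlF from that points to the liquid film, while another blank sends you back to the probe, detection or aluminum delivery.

Once the signal returns, save the laser settings and repeat the bistriflimide reference before rerunning the triflate, as this afternoon's blank says nothing about its yield. Triflate gives only about a tenth as much AlF, probably because of competing reactions or AlF loss, so it can look blank even on a working setup. Run both at the same high ablation fluence and average at least ten times longer for triflate, or a hundred times or more if background noise dominates.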